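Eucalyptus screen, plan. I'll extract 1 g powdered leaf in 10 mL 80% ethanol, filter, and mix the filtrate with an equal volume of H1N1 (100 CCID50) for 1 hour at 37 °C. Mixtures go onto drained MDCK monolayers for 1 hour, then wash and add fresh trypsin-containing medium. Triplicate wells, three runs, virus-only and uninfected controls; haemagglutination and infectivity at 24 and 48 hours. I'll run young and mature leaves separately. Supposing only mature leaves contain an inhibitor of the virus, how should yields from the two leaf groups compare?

The filtrate is never dried, so mixing it 1:1 leaves about 40% ethanol. An hour of that at 37 °C will inactivate enveloped influenza, and the next hour will kill the MDCK cells, which tolerate only a few percent. Washing comes too late, and neither control contains ethanol to reveal the cause.

A useful comparison needs the extracts dried, redissolved and diluted to non-toxic doses (about 0.5% DMSO or less), with matched solvent controls and extract-only viability wells.

As written, both leaf groups will give little or no haemagglutination or infectious virus, while the virus-only control grows normally. Both will look strongly antiviral, concealing the mature-leaf inhibitor.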